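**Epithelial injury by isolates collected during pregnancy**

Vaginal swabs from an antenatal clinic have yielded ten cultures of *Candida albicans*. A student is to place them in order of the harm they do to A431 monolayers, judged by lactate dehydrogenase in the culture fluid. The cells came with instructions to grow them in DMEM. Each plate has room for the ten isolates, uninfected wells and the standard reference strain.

Use serum-free, phenol red-free RPMI-1640 for both the monolayers and the inoculum. Damage depends on hyphae, which most vaginal isolates make poorly in serum-free DMEM. They may therefore register nothing there, even as the unusually filamentous reference performs well.

After overnight serum starvation in RPMI, give confluent wells one yeast for every 100 epithelial cells. Read enzyme release after 24 hours at 37°C in 5% CO₂. Score each culture as 100 × (isolate − uninfected)/(reference − uninfected), expecting about 10–30%. Before accepting any negative result, examine the wells for hyphae.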